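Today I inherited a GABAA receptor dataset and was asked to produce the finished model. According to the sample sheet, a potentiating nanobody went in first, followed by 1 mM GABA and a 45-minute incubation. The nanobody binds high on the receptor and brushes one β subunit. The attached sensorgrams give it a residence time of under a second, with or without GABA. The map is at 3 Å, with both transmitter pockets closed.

I need to decide whether saturation is a fair expectation here. It might fail if a potentiator arrived first, closed the lid on a subunit it touched, and held that empty pocket shut until freezing. The mixing order and the β contact would fit that picture.

But this nanobody lets go in under a second. Over 45 minutes, each receptor is released again and again with millimolar GABA waiting outside. There is no lasting trap, so the sample should have equilibrated and the order of addition should no longer matter. At equilibrium, a potentiator ought to favor GABA binding.

I will therefore treat this as a routine doubly occupied receptor. I will fit the subunits and nanobody to the unsymmetrized map, build GABA into the density at each site, and refine. My normal validation of ligand fit, hydrogen bonds and local resolution will be enough. I will record the incubation time and nanobody kinetics in the write-up, and I will not request microscope time for a second preparation.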